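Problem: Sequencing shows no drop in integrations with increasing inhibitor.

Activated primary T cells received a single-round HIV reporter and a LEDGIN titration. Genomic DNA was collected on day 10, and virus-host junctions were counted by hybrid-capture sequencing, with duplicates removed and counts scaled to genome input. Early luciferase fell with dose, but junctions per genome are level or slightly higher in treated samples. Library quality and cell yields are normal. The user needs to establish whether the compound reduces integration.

The likely cause is the harvest date. Junction sequencing excludes unintegrated DNA, but it counts only the proviruses still present after ten days of growth. Reporter-expressing cells appear to fall behind, even without Env, Vpr or Nef. Control cultures thus lose proviruses, whereas cultures carrying drug-silenced proviruses keep them. This can cancel or reverse a real reduction without changing cell yield. Deeper sequencing will not remove the bias.

To correct it, measure integration early and then follow the same cultures.

1. Prepare vehicle, the LEDGIN doses and raltegravir doses matched as multiples of each compound's IC50.
2. Collect cells around day 3. Determine integrated copies per cell, I, by nested Alu-LTR qPCR against a single-copy gene. Do not substitute total viral DNA, which includes unintegrated forms.
3. Fit the dose-response to I(dose, day 3)/I(vehicle, day 3). This answers whether integration is reduced.
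4. Measure protein-normalized luciferase in that harvest, express it relative to vehicle, and divide by the ratio from step 3 to estimate expression per provirus.
5. Repeat the qPCR around day 7 and calculate R = I(day 7)/I(day 3) for every condition.
6. Calculate R(dose)/R(vehicle). This is the factor by which late sampling inflates apparent residual integration.

If the factor increases with dose, report the sequencing counts as persisting proviruses, and apply any late expression measurements only to those survivors. Late counts that fall with raltegravir but not with the LEDGIN support this diagnosis, although high raltegravir doses can also leave stable, poorly expressed proviruses. If retention is similar at all doses, late sampling over that interval is acceptable, and other causes should be investigated.

Altered integration targeting may affect Alu-LTR detection, but this should mostly cancel within each retention ratio. Evidence for outgrowth is indirect and covers few donors. Because selection might begin before day 3, include the adjacent days when accuracy is critical.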